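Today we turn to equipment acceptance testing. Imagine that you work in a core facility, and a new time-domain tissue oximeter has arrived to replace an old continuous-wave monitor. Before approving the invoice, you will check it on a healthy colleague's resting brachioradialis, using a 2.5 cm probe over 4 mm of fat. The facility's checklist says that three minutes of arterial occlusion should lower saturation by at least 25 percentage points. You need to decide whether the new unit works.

Your first job is to rewrite that criterion, because a working unit could easily fail it. A desaturation rate reflects the instrument as well as the arm. Each device samples a particular volume and interprets the light through its own algorithm. A clinical continuous-wave monitor may lose around 11 points a minute where a time-domain system loses about 4.

You might object that time-domain instruments can see deeper, so they should show a faster fall. But a bulk fit still blends muscle with quieter skin and fat, while continuous-wave readings depend on assumed scattering. Either could contribute to the gap, although its cause remains unproven. Calculating a slope from muscle oxygen consumption won't rescue you, since that leaves the instrument out altogether.

So proceed in this order. First, find reference values for a similar instrument, spacing and muscle. For our setup, write down a baseline near 70% and a fall near 4 points a minute. About half of healthy young people will lie outside 3 to 5, so don't make those your pass limits.

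Second, subtract rate times duration from baseline. Seventy minus four times three is 58%, if the slope holds. That is a 12-point drop, about half of what the checklist demands.

Third, test several volunteers, keeping the muscle fixed and noting fat thickness. Confirm that the finger pulse disappears, so that you know the cuff works independently of the oximeter.

Fourth, fit the first minute of the fall, and fit recovery from release back to baseline. Look for a rise of roughly one point a second, then an overshoot.

Finally, use those recordings to set local expectations, because my figures have a thin basis in one design. Before merging old and new records, run both machines, plot difference against mean throughout the test, and check for clipping. Disagreement alone won't tell you which machine is right.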